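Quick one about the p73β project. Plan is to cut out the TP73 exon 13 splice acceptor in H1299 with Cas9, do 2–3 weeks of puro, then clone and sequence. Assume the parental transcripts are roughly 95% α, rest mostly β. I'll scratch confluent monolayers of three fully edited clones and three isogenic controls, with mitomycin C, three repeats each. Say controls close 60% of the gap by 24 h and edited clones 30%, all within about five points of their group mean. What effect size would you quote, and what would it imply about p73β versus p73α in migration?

Removing that acceptor should make the cells skip exon 13, turning α transcripts into β under the native promoter. One thing to consider is that other variants get converted too, for example γ into ε, so ε or δ might contribute to the phenotype. But those also require skipping of exon 11, or exons 11 and 12, which your edit doesn't target. With 95% α and most of the remainder β, their precursors amount to a couple of percent at most. They would need extraordinary potency to halve closure, and RT-PCR across exons 10–14 will confirm that β dominates.

I also wondered about mitomycin C, since DNA damage can activate p73 and β is generally the stronger transactivator. Selective killing could mimic slow migration, but a difference this large should show up as rounding, detachment or thinning of the edited monolayers. If they remain intact at 24 hours, I wouldn't pursue it. Three tightly agreeing clones per group also make a clonal accident unlikely.

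I'd quote a reduction of 30 percentage points in 24-hour closure, from 60% to 30%, which is a 50% relative reduction, with three clones per group as your n. With proliferation blocked, that implies that p73β supports less migration than p73α in H1299, or equivalently restrains it more. Because the switch removes α as it adds β, it doesn't tell you whether β actively suppresses migration or α promotes it. A total p73 knockout would separate those, but your comparison between the isoforms stands.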